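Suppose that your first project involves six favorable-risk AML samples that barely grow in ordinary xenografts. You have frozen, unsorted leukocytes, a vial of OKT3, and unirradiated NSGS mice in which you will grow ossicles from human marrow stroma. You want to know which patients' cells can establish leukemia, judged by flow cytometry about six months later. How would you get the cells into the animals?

Most of you would aim the needle at the ossicle. But your vial also contains the patient's T cells. In these mice, an OKT3 pretreatment that holds them down intravenously can fail after injection into an ossicle, or even into ordinary bone. Expect expansion with about half of such samples, and graft-versus-host disease that can end the experiment before leukemia appears. Too little antibody for that route is one possible explanation, but the cause is unproven.

So when OKT3 is all you have against T cells, use a vein. Here is the procedure.

First, make your ossicles with 2.5 µg BMP-2 per scaffold and give them six to eight weeks. At four weeks there is little or no marrow.

Second, incubate the leukocytes for 15–30 minutes with 1 µg OKT3 per million cells, and do not wash them.

Third, inject 0.4–1.0 million cells per mouse intravenously. You do not need irradiation.

Fourth, follow weight and blood, keeping two scores. T-cell expansion means at least 1% human CD45+CD3+ cells. Leukemia means at least 1% human CD45+ cells carrying CD33, CD34 or CD14.

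Fifth, harvest at 24 weeks, or sooner at a humane endpoint, and analyze ossicles apart from mouse marrow. Weak grafts live mostly in the ossicles, so negative blood does not mean failure. Roughly half of your samples should take.

Now, laboratories do not all agree, and some get quicker engraftment by injecting the ossicle. Check in your own strain. Divide one treated preparation of a T-cell-rich poor engrafter between the routes, using three to five mice each. Measure blood CD3 every two to four weeks, and compare the ossicles at the end. Even if that sample behaves well locally, it cannot vouch for the other five, so all six main cohorts go in through the tail vein.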